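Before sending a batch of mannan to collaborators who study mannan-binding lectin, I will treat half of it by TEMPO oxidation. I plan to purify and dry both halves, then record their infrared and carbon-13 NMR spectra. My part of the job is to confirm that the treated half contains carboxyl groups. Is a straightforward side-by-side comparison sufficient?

Yes, it is. A calcium series matters when these polymers are compared by lectin binding, because the oxidized form's signal deficit in a human mannan-binding lectin sandwich shrinks as calcium rises. Your spectra report chemical groups, and no lectin takes part.

Prepare both samples identically and use matching acquisition settings. Look for a new carboxyl carbon resonance by NMR and for carboxylate or carboxylic acid bands in the infrared, allowing for overlap with absorbed water. If those features appear in the treated half, report it as carboxylated and send the batch.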